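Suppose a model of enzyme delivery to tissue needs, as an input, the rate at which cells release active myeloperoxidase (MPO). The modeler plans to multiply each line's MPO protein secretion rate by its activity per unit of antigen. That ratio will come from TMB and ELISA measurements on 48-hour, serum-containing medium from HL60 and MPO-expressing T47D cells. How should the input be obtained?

MPO enters the medium with specific activity S. Hydrogen peroxide then inactivates it irreversibly, despite serum, leaving a line-dependent fraction f working. ELISA counts all the protein, P, so the measured ratio is (S × f × P)/P = S × f.

The model needs S, so f must approach one during culture. Catalase achieves this. Start with 0.5 µM, renew it with the medium daily, and add 50 nM at harvest. Immunocapture the MPO and wash off the peroxide-consuming catalase before TMB. Feed the resulting ratio into the model.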